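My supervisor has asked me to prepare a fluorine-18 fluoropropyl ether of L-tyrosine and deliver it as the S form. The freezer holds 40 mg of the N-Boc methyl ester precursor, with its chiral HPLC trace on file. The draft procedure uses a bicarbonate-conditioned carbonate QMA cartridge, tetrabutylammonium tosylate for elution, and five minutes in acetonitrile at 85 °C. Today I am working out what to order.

The enantiomeric excess that survives hot fluorination appears to depend mainly on the protecting groups. Our freezer stock would probably emerge almost racemic, with tosylate scarcely better than hydroxide. Keeping Boc with a tert-butyl ester should save most of the excess, but I will order the N-trityl tert-butyl ester, which can keep practically all of it. I will also rinse the cartridge with water alone, since bicarbonate makes the tosylate eluate more alkaline. That ranking is only a guide, so I will compare precursor and product on a chiral column that resolves the racemate.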